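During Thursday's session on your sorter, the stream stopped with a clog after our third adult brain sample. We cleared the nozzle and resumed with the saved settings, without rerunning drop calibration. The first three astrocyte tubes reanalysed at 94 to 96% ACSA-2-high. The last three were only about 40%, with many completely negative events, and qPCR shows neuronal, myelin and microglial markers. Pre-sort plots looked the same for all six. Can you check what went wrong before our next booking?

The most likely cause is an incorrect drop delay after the clog. Clearing or reseating the nozzle can shift the breakoff point, so the sorter identifies the right cells but deflects the wrong drops. That fits unchanged pre-sort plots and a mixture of negative cells, although confirming it needs Thursday's stream records, if saved.

A residual partial blockage is next most likely, causing an unstable breakoff or spraying waste into the collection tube. Misaligned side streams or wet deflection plates could do the same. Antibody fading would not explain the qPCR.

Before your next booking, ask us to compare the breakoff position and amplitude before and after the clog, clean the nozzle and plates, recalibrate the delay and run a bead test sort. Purity above about 98% would clear the instrument for use. Continued drift or fanning would call for a replacement nozzle or service.

After any future clog, let the stream stabilise, rerun drop calibration and reanalyse a small test sort before resuming. Removing myelin, adding DNase, filtering through 35 to 40 µm mesh just before loading and using a 100 µm nozzle will reduce clogs.

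The first three samples look fine. Exclude the last three from astrocyte profiling, and if that unbalances your groups, include every group in the repeat session.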